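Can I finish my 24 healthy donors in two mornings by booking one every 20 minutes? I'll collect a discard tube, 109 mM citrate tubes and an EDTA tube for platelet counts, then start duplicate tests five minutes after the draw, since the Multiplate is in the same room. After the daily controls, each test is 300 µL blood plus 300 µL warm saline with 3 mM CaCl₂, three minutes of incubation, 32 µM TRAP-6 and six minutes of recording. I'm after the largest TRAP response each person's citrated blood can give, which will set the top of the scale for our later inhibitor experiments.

Three minutes of incubation and six of recording occupy the instrument for nine minutes, and duplicates run on parallel channels. A donor every 20 minutes therefore fits, with twelve draws spanning three hours and forty minutes each morning.

The reagents suit the purpose. TRAP-6 at 32 µM is a standard strong stimulus, and the calcium in the saline partly offsets citrate's suppression of aggregation. The discard tube limits contamination from the puncture, while the EDTA blood is used only for counting. Donors will differ in platelet count and reactivity, but counts are recorded and each person supplies an individual reference. Morning collection also limits variation with time of day.

Blood five minutes out of the vein, however, is not equivalent to the same blood half an hour later. Platelet responsiveness is unsettled just after collection and mixing with anticoagulant, and early aggregation can be lower and more variable. This is why Multiplate samples are ordinarily rested for about 30 minutes. Having the instrument in the room removes the transport delay that might otherwise supply some of that rest. Duplicates would not reveal the problem, since both would share the same age, and daily controls say nothing about the state of a donor's platelets.

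Testing everyone at five minutes would be consistent, but the aim is a maximum. An early reading risks setting that ceiling too low, by an amount that may differ between people. Later inhibitor samples, which will probably stand longer during preparation, could then exceed 100 percent or appear less inhibited than they are.

Resting need not slow the bookings, because samples can overlap. With draws at 0, 20 and 40 minutes, tests run from 30 to 39, 50 to 59 and 70 to 79 minutes, each starting between draws. Each morning ends only 25 minutes later.

Keep the two mornings and the 20 minute slots, but rest each citrate tube undisturbed at room temperature for 30 minutes before testing, and match that sample age in the inhibitor experiments.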